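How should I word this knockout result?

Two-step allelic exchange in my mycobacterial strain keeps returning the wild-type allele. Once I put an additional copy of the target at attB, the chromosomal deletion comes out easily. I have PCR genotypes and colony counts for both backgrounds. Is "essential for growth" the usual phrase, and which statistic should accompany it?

For now, give the counts and write "deleted only in the presence of a second copy." No statistic on those counts can establish essentiality. They reflect whether mutants form, compete with their siblings and get through counterselection, and a perfectly viable mutant can fail at that.

Your deleted strain lets you test viability itself. After confirming that its only intact copy sits at attB, transform it with an empty vector for the same site that has a different resistance marker. Run an equal amount of that vector containing the gene as a control. Select for the new marker only, under the growth conditions you care about, and allow for late colonies. Keep those that have lost the old marker, check by PCR and Southern blot that the gene is gone from candidate nulls, and compare verified swaps per microgram.

Comparable numbers mean the gene is dispensable, and those colonies are your knockout. Swaps with the control alone justify "essential under these conditions." Sequence very rare nulls for suppressors, and use regulated depletion if neither vector exchanges.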